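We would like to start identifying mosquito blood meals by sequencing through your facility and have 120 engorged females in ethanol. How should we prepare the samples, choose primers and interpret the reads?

I'd extract each abdomen individually, amplify a short vertebrate mitochondrial fragment and Sanger sequence it. Pilot about a dozen specimens before processing all 120.

Store them at -20°C and record how digested each meal is, since success falls sharply about 36 to 48 hours after feeding. Remove abdomens with tools bleached and rinsed between specimens, keeping the rest for mosquito identification. Let the ethanol evaporate, crush, digest with proteinase K at 56°C and use a blood and tissue column kit, eluting in 50 µL. Include extraction blanks and a positive control from a nonlocal vertebrate.

Choose primers designed to exclude mosquito DNA, such as the vertebrate COI sets of Reeves and colleagues (2018), because general barcoding primers will amplify the mosquito. Start with 2 µL of extract in 25 µL and 35 to 40 cycles at the published annealing temperature. Retry failures diluted tenfold, then with a shorter 12S or 16S target. Submit cleaned, single-band products, confirming our volume and concentration requirements before shipping.

Trim the reads and search BOLD and GenBank. About 98% identity or better supports a species call if it occurs locally and no relative matches equally well. Otherwise, report genus or family. Double peaks throughout a good trace suggest a mixed meal, which amplicon deep sequencing can resolve. Repeat human hits, especially if any blank amplified.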